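Magnetic beads against HLA-G are meant to pull one cell type, the extravillous trophoblast, out of digested placenta. They also bring along fragments of the placenta's outer layer, which stain weakly for the marker and may get physically trapped too. Extract RNA from the lot, and you credit your cells with the fragments' hormone transcripts.

Now take a mouse line built to delete genes in brown fat. Test the obvious organs, and it looks perfectly specific. Yet it also acts in a few cells of the choroid plexus, a small brain structure that hardly anyone dissects. In both cases, we name the catch after what we hoped to catch.

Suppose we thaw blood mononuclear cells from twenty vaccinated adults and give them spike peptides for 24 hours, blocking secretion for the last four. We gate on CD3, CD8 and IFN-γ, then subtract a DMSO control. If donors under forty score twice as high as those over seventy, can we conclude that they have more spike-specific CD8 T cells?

Again, one signal decides identity, and anything else that displays it gets counted. IFN-γ is our bead, and peptide-specific cells are the intended catch. What corresponds to the fragments, or the overlooked brain cells? That takes some immunology. By 24 hours, IFN-γ from true responders has prompted mucosal-associated invariant T (MAIT), γδ and NK cells to make their own, and these can be most of the producers. Most MAIT cells carry CD8, and their abundance varies with age. Both scores are liable to be inflated, and our young donors might simply have more MAIT cells.

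DMSO subtraction won't rescue us, because the bystanders respond only where the peptide response occurs. Nor will CD69, which they also raise. Before claiming an age effect, stimulate for about eight hours, or remove TCRγδ+ and Vα7.2+CD161-high cells from the live CD3+ gate before gating CD8. Then subtract an identically gated control.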